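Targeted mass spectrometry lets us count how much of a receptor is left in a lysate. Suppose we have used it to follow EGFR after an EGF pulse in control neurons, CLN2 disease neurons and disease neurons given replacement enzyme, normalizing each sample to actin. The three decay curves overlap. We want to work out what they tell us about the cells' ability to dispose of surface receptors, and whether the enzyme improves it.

Begin with how the signal arises. Ignoring new synthesis, the fraction of receptor r remaining at a given time is

R(r) = 1 − U(r) × D(r) × P(r),

where U is the fraction internalized, D the share of that delivered to lysosomes, and P the share of that digested.

Every factor depends on the receptor. A normal R(EGFR), however precise, therefore cannot determine R for cargo traveling another way, such as the lipid-raft coxsackievirus and adenovirus receptor (CAR). The factors can also change with differentiation, so progenitors cannot substitute for neurons. Finally, rescue can appear only where something was impaired.

It follows that we must measure both receptors in all three neuronal groups. Stimulate CAR in separate wells with recombinant canine adenovirus type 2 fiber knob, choosing times that give clear loss in controls. For each receptor, calculate 100 × (receptor/actin at time t) ÷ (receptor/actin at baseline).

Persistence of CAR alone indicates a cargo-selective defect, and restored loss with enzyme indicates rescue. Evidence that route explains such selectivity is thin, so examine U by surface labeling and D by LAMP1 costaining.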